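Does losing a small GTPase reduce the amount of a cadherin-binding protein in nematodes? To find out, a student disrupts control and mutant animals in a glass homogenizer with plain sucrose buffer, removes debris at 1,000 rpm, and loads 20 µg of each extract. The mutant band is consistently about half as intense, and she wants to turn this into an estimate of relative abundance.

Without detergent, her spin divides the total T between a membrane-containing pellet, P = pT, and a supernatant, S = (1 − p)T. She sees only S, so halving 1 − p looks exactly like halving T. Because p can be large and vary with genotype, she must measure both unknowns. She gets T by blotting worms boiled in SDS without clearing. She gets p = P/(P + S) by resuspending each pellet to its supernatant's volume and blotting equal volumes. Only lower T establishes loss, while higher p with undiminished T indicates redistribution.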